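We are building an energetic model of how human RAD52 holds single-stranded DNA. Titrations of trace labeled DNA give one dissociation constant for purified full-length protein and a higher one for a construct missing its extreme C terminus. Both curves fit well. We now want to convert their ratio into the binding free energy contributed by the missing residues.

Start with what binds. A preparation may contain an open-ring fraction f, with the remainder closed. For independent forms at total ring concentration P, bound/free DNA = fP/Kd(open) + (1−f)P/Kd(closed). Therefore:

1/Kd(apparent) ≈ f/Kd(open) + (1−f)/Kd(closed).

Closed rings can have roughly tenfold lower affinity, and truncation can reduce f, raising apparent Kd without removing any DNA contact. To eliminate f, separate the forms by high-resolution cation exchange, identify them by electron microscopy and titrate matching pools, ideally open. Only then calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. Not every laboratory obtains both forms, so inspect each preparation.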